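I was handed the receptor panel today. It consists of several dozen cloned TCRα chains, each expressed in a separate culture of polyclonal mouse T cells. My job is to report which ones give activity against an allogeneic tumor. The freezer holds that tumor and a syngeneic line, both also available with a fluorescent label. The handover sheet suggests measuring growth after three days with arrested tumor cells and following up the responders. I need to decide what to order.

What I really need to find is killing, and cells can kill without measurably proliferating. The tumor may give too little costimulation. If I follow the sheet, I could throw out roughly half the useful chains.

So I will order mice sharing the tumor's MHC haplotype and use their splenocytes as a second stimulator. For every 100,000 responders, I will plate either 300,000 splenocytes or 50,000 tumor cells, mitomycin-treated and washed, in triplicate for 72 hours. I will score the two assays separately. A pass must significantly exceed the chain's unstimulated and syngeneic backgrounds, plus the allogeneic responses of untransduced and vector-only cells.

One pass is enough. Demanding two would lose even more chains, and splenocytes alone can miss some too.

Spleen cells may show antigens the tumor lacks, so candidates then get 24 hours with untreated fluorescent tumor at 2:1, followed by propidium iodide. I will keep those that outkill control T cells and spare the syngeneic line.

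My estimate of the loss is poorly established. I will count the splenocyte-only killers here and try some double negatives before discarding any.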